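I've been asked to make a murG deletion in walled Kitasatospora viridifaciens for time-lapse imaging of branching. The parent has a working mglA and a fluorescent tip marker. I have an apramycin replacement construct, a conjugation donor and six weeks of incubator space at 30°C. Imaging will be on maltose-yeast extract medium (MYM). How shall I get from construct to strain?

Lethality is the obvious fear with murG, but this parent has MglA to do the same job.

What I haven't settled is where the cells will be when they lose their main enzyme. Knowing that a mutant can live somewhere doesn't tell me that it can originate there. If I let the final experiment dictate the selection conditions, I may filter out the very cells I want.

Defaulting to MYM would do that here. I'd spend my six weeks on colonies retaining murG and end up doubting the backup. This deletion grows normally on MYM once established, but the medium that recovers it is high-sucrose L-phase medium (LPMA). No one has established why, so I won't assume that adding sucrose to MYM is equivalent.

I'll make complete LPMA, with 20% sucrose, adding 25 mM magnesium chloride and 5% horse serum after autoclaving. If mating on it is poor, I'll mate on standard agar and transfer for selection. Restreaks and backbone screening stay on LPMA. As soon as sensitive PCR finds no intact murG, the clones go to MYM, where I'll check for hyphae before imaging.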